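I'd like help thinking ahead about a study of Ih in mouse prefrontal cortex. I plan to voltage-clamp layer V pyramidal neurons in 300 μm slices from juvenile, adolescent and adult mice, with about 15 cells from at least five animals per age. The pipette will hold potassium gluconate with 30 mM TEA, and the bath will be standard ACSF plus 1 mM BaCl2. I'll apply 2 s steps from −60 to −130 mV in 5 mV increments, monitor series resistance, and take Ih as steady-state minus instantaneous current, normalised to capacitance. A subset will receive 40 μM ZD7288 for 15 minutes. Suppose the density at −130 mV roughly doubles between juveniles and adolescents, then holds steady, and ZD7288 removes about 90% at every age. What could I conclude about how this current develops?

Your bath contains no TTX or synaptic blockers, so sodium currents and spontaneous synaptic events remain possible. To matter, they would have to contribute a slowly developing inward current that changes with age. Sodium channels are essentially closed at −130 mV, and any small persistent current at −60 mV shuts off almost immediately on stepping down. Rebound spikes come after your measurement. Synaptic events are brief and not locked to the step, so they mainly add noise, while steady background current drops out in the subtraction. Most tellingly, ZD7288 removes about 90% at every age, and the remaining 10% is far too small to explain a doubling.

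You could conclude that Ih density, as measured at the soma, roughly doubles between the juvenile and adolescent stages and then persists into adulthood. Because you normalise to capacitance, the current is increasing faster than membrane area. At −130 mV, activation is nearly maximal, so this points to more functional HCN conductance per unit membrane, established by adolescence in these layer V neurons.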